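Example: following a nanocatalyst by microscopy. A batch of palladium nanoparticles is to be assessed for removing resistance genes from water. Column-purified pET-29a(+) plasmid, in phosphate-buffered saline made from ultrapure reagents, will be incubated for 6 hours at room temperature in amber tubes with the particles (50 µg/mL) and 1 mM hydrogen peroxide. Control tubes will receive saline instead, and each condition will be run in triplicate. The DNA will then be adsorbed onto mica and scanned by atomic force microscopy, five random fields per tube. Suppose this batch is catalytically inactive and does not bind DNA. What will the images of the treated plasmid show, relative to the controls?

Column-purified plasmid is mostly supercoiled, with a minority of nicked circles. On mica, supercoiled molecules look twisted and cross over themselves. A single-strand break relaxes them into open loops, a double-strand break makes them linear, and extensive cleavage leaves short fragments. Since pET-29a(+) is about 5.4 kb, an intact molecule has a contour length of roughly 1.8 µm.

Particles that neither catalyse a reaction nor bind DNA will not cut the plasmid, clump it or remove it from solution. However, the treated tubes also contain peroxide, which the controls lack. Could that damage the DNA by itself?

Hydrogen peroxide reacts very poorly with DNA directly. To break strands at a useful rate, it must be converted into more reactive species such as hydroxyl radicals, usually by ultraviolet light or by iron or copper, especially with a reductant to recycle the metal. Here the amber tubes limit light exposure, the purified DNA and ultrapure buffer carry very little metal, and no reductant is added. Six hours with 1 mM peroxide at room temperature should therefore cause at most a little extra nicking. That would be hard to distinguish from ordinary variation across five fields per tube, and would fall far short of fragmentation.

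Deposition and drying can alter how tightly coiled the molecules appear, but both conditions go through the same preparation. Any palladium that settles on the mica will appear as raised dots or clusters, with no particular association with the strands.

The treated plasmid will therefore look essentially the same as the controls. Both will show intact, mostly supercoiled circles of the same length and at similar surface density, with a similar minority of open circles, rare linear molecules and no accumulation of short fragments.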